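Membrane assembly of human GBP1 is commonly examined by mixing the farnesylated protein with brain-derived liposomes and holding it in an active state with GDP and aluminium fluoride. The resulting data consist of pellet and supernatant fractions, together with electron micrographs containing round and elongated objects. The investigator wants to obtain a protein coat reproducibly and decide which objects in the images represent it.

Begin with the farnesyl group, which must escape water once activation exposes it. It can enter a bilayer or join other farnesyl groups at the centre of a soluble polymer. Hence total protein = unassembled protein + free polymer + coat. Each step follows from this balance.

1. The two assemblies compete, and lipid composition largely decides the outcome. Folch fraction I leaves mostly free discs and stacks. Supplying 10% phosphatidylserine or PI(4,5)P2 does not reverse this, so charge alone cannot predict binding. Choose brain polar lipid extract, or supplement Folch with 25% cholesterol and keep polar extract as a positive control. How cholesterol acts is unresolved.

2. Imaging requires a lasting assembly, whereas GTP turnover gives a fleeting one. Therefore use 200 µM GDP, 300 µM AlCl3 and 10 mM NaF to activate 10 µM protein with 0.5 mg/ml of 100 nm extruded liposomes. Include magnesium and allow 10–15 minutes at room temperature.

3. A pellet sums polymer and coat, so it determines neither. Only bound protein lies close enough to lipid for efficient energy transfer. Place Alexa Fluor 488 near the C-terminus and 0.5% rhodamine-PE in the membrane. With excitation at 495 nm, correct for directly excited acceptor and compute R = I590/(I590 + I520). Binding is indicated when activation clearly raises R.

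4. Membrane area is finite, so R saturates. Titrate protein to find the plateau for every mixture, expecting roughly 10 µM on polar extract under these conditions.

5. Free polymers need no membrane, so a reaction lacking liposomes reveals their appearance. Negatively stain both reactions after tenfold dilution, and inspect vesicle edges and intervening spaces. Polymers appear as hub-and-ring discs about 59 nm wide or stacks repeating about every 8 nm, easily confused with coated vesicles and tubules. A coat borders the vesicle at a thickness near 28 nm. Staining may alter these cryo-EM dimensions.

A coat is established when R and the images agree. The lipid ranking has limited support and results elsewhere conflict, so confirm it with your batch, and do not extend it to other GBPs or bacterial surfaces.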